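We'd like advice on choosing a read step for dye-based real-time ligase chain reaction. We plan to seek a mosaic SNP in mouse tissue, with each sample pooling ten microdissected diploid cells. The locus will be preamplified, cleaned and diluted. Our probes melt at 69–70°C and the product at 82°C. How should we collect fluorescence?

You will be measuring while the enzyme can still act, which gives it extra time to make errors that then amplify. In this method, ligase probably joins probes falsely even during a hot read, and a ten-second extension can push detection from roughly 0.1% towards 0.3%. For that to cost you anything, though, background has to be what limits sensitivity.

Your limit comes from template numbers. Ten cells supply twenty copies of an autosomal locus, so even one variant copy is 5% of the sample. Preamplification cannot recover a rarer allele that was never collected, and 5% lies far above the background in question.

Choose the read in the ordinary way. Set it between the probe and product melting temperatures, at about 75°C, and collect fluorescence once per cycle with your instrument's standard hold and your usual controls.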